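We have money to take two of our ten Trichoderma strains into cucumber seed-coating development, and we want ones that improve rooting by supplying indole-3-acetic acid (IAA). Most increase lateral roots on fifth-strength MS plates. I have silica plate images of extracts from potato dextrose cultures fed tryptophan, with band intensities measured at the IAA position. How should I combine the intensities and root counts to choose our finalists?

A quick combined score could select two strains that supplied no detectable IAA to your seedlings. Rich broth can reveal production that disappears in dilute MS, even with generous tryptophan, while the roots branch anyway. Your intensities may also include other compounds running at the same height.

Before ranking, culture all ten in both potato dextrose broth and your plate medium without agar. After two days, transfer the mycelium to fresh medium with or without 10 mM tryptophan for two more, alongside sterile blanks. Acidify the filtrates to pH 3, extract with ethyl acetate, and run them beside IAA. After van Urk-Salkowski spraying, count only bands of the correct height and hue that deepen with tryptophan. Then check that the extracts switch on DR5::GUS seedlings after 24 hours, against solvent and IAA controls.

Give credit for auxin according to the MS results. Keep good root promoters that fail, since they may act through volatiles, or through IAA that is root-induced or below detection. Choose the finalists in soil, where a strain that helps on plates can stunt plants.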